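When does a negative control really represent nothing? Periodate is used to destroy the sugars on a glycoprotein, but some resist it. A sugar-binding receptor may therefore bind the treated protein, sometimes more strongly, and be wrongly judged to recognise something other than sugar.

Likewise, lamps switched off in a magnetic resonance room can still add noise to faint deuterium signals, probably because their electronics stay powered. Flicking the wall switch then makes the lighting seem innocent. In each case, an incomplete shutdown hides a real dependence.

**Worked case.**

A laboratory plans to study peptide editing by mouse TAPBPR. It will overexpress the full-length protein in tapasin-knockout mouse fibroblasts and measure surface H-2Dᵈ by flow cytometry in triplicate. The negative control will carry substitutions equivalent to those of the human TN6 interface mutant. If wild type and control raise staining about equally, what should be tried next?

This control alters a protein without removing it, and high expression can make any surviving function conspicuous. The substitutions correspond to the oxidation or the wall switch, and their failure to abolish rescue could be misread as showing that mouse TAPBPR edits without that interface.

Human TN6 gives grounds for suspicion. It loses binding to folded MHC-I, yet rescues HLA-A\*02:01 when it retains its native transmembrane domain and tail, probably by chaperoning nascent molecules. Here the remedy is relocation, since a surface-reaching anchor makes rescue TN6-sensitive.

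Whether the mouse protein follows suit needs testing. Fuse both luminal domains to the HLA-G transmembrane domain, compare both formats with empty vector, and measure total and surface TAPBPR. If the behaviour transfers, only the wild type should rescue among the chimeras. If the mutant chimera also rescues, do not interpret the signal as editing.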